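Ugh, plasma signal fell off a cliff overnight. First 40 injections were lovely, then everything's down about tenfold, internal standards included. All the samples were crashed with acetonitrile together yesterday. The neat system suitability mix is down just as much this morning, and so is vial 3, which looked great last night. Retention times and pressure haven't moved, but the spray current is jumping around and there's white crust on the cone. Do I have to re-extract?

No, your extracts are almost certainly fine. The neat mix never went through the extraction and it's down just as much, so with the crust and unstable current, this looks like a fouled source. Keep the extracts capped at 4 °C if you'll rerun today, or at −80 °C otherwise, and replace any pierced caps.

Put the instrument in standby, let the source cool, and remove the cone following the manufacturer's procedure, closing the isolation valve if there is one. Rinse with water first, since the crust is probably salt. Then sonicate for about 10 minutes each in 50:50 methanol/water with 1% formic acid, water and methanol, if the manual allows, and dry with nitrogen. Clean the spray tip too, because the jumping current suggests a deposit or partial blockage there.

Reassemble and inject the suitability mix, then vial 3. If both are near yesterday's response, you're ready. If not, infuse tuning solution directly. An unsteady spray points to the needle, its position or the nebuliser gas, so check for leaks and gas supply and replace the needle if needed. A steady but weak signal suggests contamination further in, at the transfer capillary or first ion optics, which may need an engineer. If infusion looks normal, make fresh mobile phases and flush the column to waste.

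To stop it recurring, divert the first 0.5 to 1 minute to waste, as your earliest analytes allow, along with the column wash. Acetonitrile leaves plenty of plasma salt in the extract. Re-spin the extracts and move them to fresh vials if you see any sediment, and make sure no nonvolatile buffer got into the mobile phase.

Condition with five to ten pooled QC injections, then rerun everything from the last good QC onward, since internal standards won't rescue peaks lost in the noise. If this is untargeted work and you have the volume, reinject the whole set in random order so the cleaning doesn't become a batch effect.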